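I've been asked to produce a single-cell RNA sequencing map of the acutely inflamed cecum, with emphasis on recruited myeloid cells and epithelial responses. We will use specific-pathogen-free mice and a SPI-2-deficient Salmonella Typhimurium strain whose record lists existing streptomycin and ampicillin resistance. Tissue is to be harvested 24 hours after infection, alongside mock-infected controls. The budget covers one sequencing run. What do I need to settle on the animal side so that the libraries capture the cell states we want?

Most people would give streptomycin, infect the next day, and sequence any mouse with a high fecal count. That could cost me my only run. With a SPI-2 mutant, streptomycin can give heavy colonization and an almost quiet cecum at 24 hours, even when SPI-1 is functional. I would then be mapping barely inflamed tissue, and could mistake a shortage of recruited cells for real biology or a dissociation problem.

So the choice that matters most comes two days before harvest. Ampicillin pretreatment yields around a hundred times as much day-one fecal lipocalin-2, and more pronounced cecal pathology. That day-one advantage depends on the resident microbiota. The makeup of the surviving community probably counts for more than its size, and a stronger early burst of SPI-1 expression likely adds to the inflammation.

Lingering ampicillin might suppress a susceptible strain, but ours is already resistant. My schedule will be as follows.

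On day minus one, I give every mouse a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. The mock group gets it too, so that antibiotic effects on transcription aren't confused with infection effects.

On day zero, 24 hours later, I take pellets for baseline lipocalin-2. I then gavage 5 × 10^7 CFU, or vehicle for the mocks.

On day one, I collect feces for both CFU and lipocalin-2, then harvest the ceca and capture cells. Infected animals should have about 10^9 CFU/g, and their lipocalin-2 should have climbed from a low starting value to roughly 10,000 ng/g. My working cutoff for inflammation is 200 ng/g.

I can hold the libraries until both readouts are back. If counts are high and lipocalin-2 is low, I will look into the pretreatment before drawing any conclusion about the host or the mutant. I'm booking the ampicillin dose, and I'll release the sequencing order once lipocalin-2 confirms colitis.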